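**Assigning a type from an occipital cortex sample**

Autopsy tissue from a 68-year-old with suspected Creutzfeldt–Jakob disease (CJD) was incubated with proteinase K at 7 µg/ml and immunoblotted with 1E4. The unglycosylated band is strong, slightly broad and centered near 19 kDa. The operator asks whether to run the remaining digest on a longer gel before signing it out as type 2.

Digest fresh aliquots over a range of enzyme concentrations, and type only the band that remains above 25 µg/ml. A longer gel will not help. At 5–10 µg/ml, 1E4 can reveal a real 19 kDa band in both type 1 tissue and tissue with protease-sensitive abnormal PrP, so incomplete digestion can make the fragment look shorter. Meanwhile, log the band, antibody and conditions without a type.

1. Use equal tissue loads at 0, 5, 10, 25, 50 and 100 µg/ml for 60 minutes at 37 °C. Prepare one blot for 1E4 and another for 3F4.
2. Include controls throughout. Interpret only where type 1 runs at 21 kDa, type 2 runs at 19 kDa and non-CJD brain has cleared, typically at 50–100 µg/ml.
3. Favor type 2 if both antibodies show 19 kDa there, and type 1 if 21 kDa has replaced it. Consider coexistence only if both endure.
4. If 3F4 is blank and the 1E4 signal dies away around 25 µg/ml, withhold typing and try thermolysin histoblotting with a non-CJD comparison.

These cutoffs rest on little evidence, so give your controls precedence.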